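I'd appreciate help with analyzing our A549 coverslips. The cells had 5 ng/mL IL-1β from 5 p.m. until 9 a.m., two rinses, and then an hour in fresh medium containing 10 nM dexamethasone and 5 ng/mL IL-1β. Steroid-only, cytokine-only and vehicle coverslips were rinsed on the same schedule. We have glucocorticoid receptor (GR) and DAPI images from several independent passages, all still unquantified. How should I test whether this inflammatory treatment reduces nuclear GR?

The ordinary comparison with your steroid-only coverslips will answer that. Rinsing causes trouble when the steroid then arrives without cytokine, because the inhibition appears to need IL-1β both beforehand and during the challenge. Your fresh medium contained IL-1β at the full dose, so you can analyze the images you have.

1. Outline nuclei using DAPI, subtract background, and measure nuclear and cytoplasmic GR separately with the same settings throughout.
2. Confirm that dexamethasone raised nuclear GR above vehicle, and check the cytokine-only coverslips for a baseline shift.
3. For each passage, calculate 100 × nuclear intensity with both treatments / steroid-only nuclear intensity.
4. Estimate the mean and its confidence interval, treating passages as the replicates.

A value near 70% would be plausible, although the evidence for that size is narrow and your own interval should take precedence. If you find a decrease, confirm it by fractionation and immunoblotting. Measure total GR before attributing it wholly to transport, since receptor loss can also dim nuclei.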